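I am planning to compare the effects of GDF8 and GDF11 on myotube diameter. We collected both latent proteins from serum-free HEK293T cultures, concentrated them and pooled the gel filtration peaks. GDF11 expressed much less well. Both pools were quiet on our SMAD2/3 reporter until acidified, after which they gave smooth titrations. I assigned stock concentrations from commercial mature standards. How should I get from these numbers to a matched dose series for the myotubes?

First establish how much of each stock's activity belongs to its ligand. Gel filtration leaves host proteins behind, and your reporter also detects TGFβ and activins. A latent contaminant would be quiet until acidified and then titrate smoothly. Your weaker GDF11 pool is most at risk of being overestimated. Evidence on this background is limited and its source is unproven, so measure it in each batch.

1. Carry empty-vector medium through the same purification, matching starting volume, pooled fractions and concentration factor.
2. Incubate both stocks, this mock and plain buffer at pH 2.5 for one hour, then neutralize. Reserve untreated portions.
3. Test everything at several non-saturating dilutions, with and without 100 nM GASP1, which selectively inhibits GDF8 and GDF11. Verify that it silences comparable doses of the mature standards. Follistatin and receptor kinase inhibitors block too broadly to substitute.
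4. Convert each response to a concentration first, since the curve is nonlinear. Calculate stock activity as (equivalents without GASP1 − equivalents with GASP1) × dilution factor. This is the essential correction. Use each ligand's own standard, because GASP1 cannot separate them and GDF11 can be roughly sixfold more potent in HEK293 reporters.
5. Check the assumption that activities add. Dilutions should agree, and standard spiked into activated mock should be recovered.
6. Compare the GASP1-resistant activity with the activated mock, expecting similar values. If mock signals and buffer does not, suspect material from the medium. If background dominates, purify further.
7. Add untreated complex to reporter cells transfected the previous day with the activating protease TLL2. Include mock, GASP1 and cells lacking TLL2. This confirms activity without acid, though the efficiency may differ.

Build the dose series from these GASP1-sensitive equivalents. They describe activity and do not give released mass, because active ligand may stay bound to prodomain. Include matching volumes of activated mock on the myotubes, since the background is still in your stocks.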